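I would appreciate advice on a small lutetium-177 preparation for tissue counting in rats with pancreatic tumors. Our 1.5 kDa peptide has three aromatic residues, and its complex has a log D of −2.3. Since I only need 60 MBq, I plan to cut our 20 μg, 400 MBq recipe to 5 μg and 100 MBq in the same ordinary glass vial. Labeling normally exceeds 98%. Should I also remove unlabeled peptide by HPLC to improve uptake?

I would keep the full batch, move it to silanized glass, and use a portion. At 5 μg, untreated glass may hold over 80% of an aromatic peptide, leaving you under 20 MBq. Overall hydrophilicity does not prevent this, and the remaining liquid can still look perfectly pure.

That loss is a tentative planning figure, and silanization may not eliminate it. Check 5, 20 and 30 μg in silanized vials, plus an untreated control, with your normal volume and heating. Count each withdrawn solution and emptied vial. Divide decay-corrected withdrawn activity by starting activity to get recovery. Your available dose is then starting activity × recovery × purity × decay factor.

Hold off on HPLC stripping. Your full recipe contains 13.3 nmol, giving 30 GBq/μmol, and higher is not automatically better. Some unlabeled peptide probably fills sites outside the tumor, so either removing it or adding too much can lower uptake. Compare several molar activities in your rats, record the mass injected, and confirm the chosen formulation at full scale.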